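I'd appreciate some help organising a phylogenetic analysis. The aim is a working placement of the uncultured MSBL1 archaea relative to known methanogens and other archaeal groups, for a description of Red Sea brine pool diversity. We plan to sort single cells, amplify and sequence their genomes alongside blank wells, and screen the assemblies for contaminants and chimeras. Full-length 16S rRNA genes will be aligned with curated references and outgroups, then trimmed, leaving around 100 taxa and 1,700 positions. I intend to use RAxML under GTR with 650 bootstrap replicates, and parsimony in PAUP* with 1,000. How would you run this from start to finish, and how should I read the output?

I would begin with the assemblies, discarding anything that matches the blanks and checking that each 16S gene sits on a contig consistent with the rest of its genome. Amplification can create chimeras, but your screening addresses that, especially if separate cells yield matching sequences. Add published MSBL1 sequences, the main methanogen orders, nearby uncultured lineages and several outgroups, then align with a structure-aware tool such as SINA or SSU-ALIGN.

Archaeal 16S is only about 1,500 bases long, so 1,700 columns must include gapped insertion positions. That is unremarkable across diverse taxa and matters only if poorly aligned columns drive the placement, so inspect them and try a stricter mask.

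The more substantial risk is that long branches or similar GC content draw unrelated lineages together, particularly under parsimony. This can shift deep nodes, but is much less likely to disrupt MSBL1 itself or its close relationships. Repeating the analysis without the longest branches and with purine/pyrimidine coding will show which nodes are sensitive.

Your plan suits a working placement. Run RAxML with GTRGAMMA, multiple starting trees and your 650 bootstraps, mapping support onto the best tree. In PAUP*, treat gaps as missing, use heuristic searches with random sequence addition and TBR swapping, and run the 1,000 bootstraps. Root both trees identically and present the likelihood tree with both support values.

Read support of roughly 70% as moderate and 90% or more as strong, remembering that it measures consistency within this alignment. Report whether your sequences form a clade with known MSBL1, then name its closest supported relatives, leaving weak or conflicting deep nodes unresolved. Describe this as a 16S-based placement, since proximity to methanogens would not itself demonstrate methanogenesis.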